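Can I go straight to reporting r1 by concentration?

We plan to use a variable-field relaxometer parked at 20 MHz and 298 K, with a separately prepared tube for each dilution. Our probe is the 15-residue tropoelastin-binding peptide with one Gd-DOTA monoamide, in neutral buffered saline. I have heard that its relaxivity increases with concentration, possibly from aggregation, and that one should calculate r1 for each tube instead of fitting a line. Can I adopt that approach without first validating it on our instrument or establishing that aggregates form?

Yes. The calculation is just the definition of relaxivity applied to each tube, so it holds on your instrument and needs no assumption about aggregates. If r1 is constant, it simply returns the same value each time.

Under your conditions, this peptide's r1 approximately doubles on going from 20 µM to 2 mM. A fitted line conceals that change and can put the dilute relaxivity as much as twofold too high. Self-association is the leading explanation, though it is an inference from relaxation behaviour. It fits well, since larger objects tumble more slowly and slower tumbling raises r1 at 20 MHz.

Here is the procedure.

1. Assay the stock for Gd, and make tubes at about 0.02, 0.2 and 2 mM Gd.
2. Make several buffer blanks and a set of plain Gd-DOTA tubes at those same concentrations.
3. Record T1 in triplicate with the temperature held steady.
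4. Work out r1(c) = [1/T1(c) − 1/T1(buffer)]/c for every tube, with T1 in seconds and c in mM Gd.
5. Examine the uncertainty at 0.02 mM. You are subtracting two similar rates, so errors of 1% grow to around 5% in r1, and a biased blank can imitate a trend.
6. Compare the two series. If both drift, correct the blank or dilutions. If only the peptide rises, treat the dependence as real.

For comparisons with other probes, start with values near the intended working concentration, multiplying by the number of Gd ions if you want relaxivity per molecule. Should you wish to name aggregation as the cause in print, first test for free Gd and look for assemblies with light scattering or diffusion NMR. Serum, body temperature or another field would call for its own measurements.

For your present job, go ahead and report the curve, giving the concentration with every r1.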